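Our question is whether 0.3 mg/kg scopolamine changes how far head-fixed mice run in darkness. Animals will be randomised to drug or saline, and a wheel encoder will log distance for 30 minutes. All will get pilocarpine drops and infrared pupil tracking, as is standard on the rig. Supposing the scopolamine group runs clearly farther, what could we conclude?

One part of your setup relies on a receptor that your treatment shuts off, and that can leave a treated group without usable measurements. Pilocarpine needs the muscarinic receptors that scopolamine blocks, so those mice may well have pupils too wide to track. In a study of eye movements, this would undermine the comparison.

It can only change your answer, though, if the answer passes through the eye camera. Yours comes from the wheel, whose encoder counts turns whether or not the pupil is found.

You could conclude that scopolamine increases running under these conditions, although not how it does so. Keep the drops as planned in both groups, take one total distance from every mouse, and report the difference between groups with its confidence interval.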